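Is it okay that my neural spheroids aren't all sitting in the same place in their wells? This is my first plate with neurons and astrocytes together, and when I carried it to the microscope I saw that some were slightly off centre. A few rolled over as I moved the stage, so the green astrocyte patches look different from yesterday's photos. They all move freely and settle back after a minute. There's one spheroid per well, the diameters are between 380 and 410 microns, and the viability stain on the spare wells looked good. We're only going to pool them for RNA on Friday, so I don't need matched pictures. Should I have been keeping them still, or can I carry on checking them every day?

Yes, that's completely fine, and you can carry on checking them every day. Free-floating spheroids drift and roll whenever the medium moves, so being slightly off centre after a trip to the microscope is normal. Moving freely and settling back shows that they haven't stuck to the plastic, which is what you want.

The green patches look different because you're seeing another side of each spheroid. Astrocytes are often unevenly distributed in mixed spheroids, so even a small turn can change the picture quite a lot. That has no bearing on your RNA, since you'll be lysing them whole. One spheroid per well, diameters of 380 to 410 microns and good viability in the spares all add up to a nicely consistent first plate.

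For the daily look, just carry the plate level with the lid on and keep it to five or ten minutes out of the incubator, so that the temperature and pH stay steady. Brightfield is enough for routine checks, with short fluorescence exposures when you want to see the astrocytes. If you'd like a sharp photo, let them settle for a minute first. When you feed them, pipette slowly against the wall and leave some medium behind, as it's easy to suck up a loose spheroid.

On Friday, have your tubes labelled and lysis buffer ready before taking the plate out. Collect the spheroids with a wide-bore tip, ideally pre-wetted with medium so they don't stick inside, and put the same number in each pool. Let them sink for a minute or two, remove the medium and rinse once with cold PBS. Take off as much liquid as you can, add lysis buffer straight away, and pipette or vortex until no pieces remain, since compact spheroids take more breaking up than a monolayer. You can then extract immediately or keep the lysates at -80°C.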